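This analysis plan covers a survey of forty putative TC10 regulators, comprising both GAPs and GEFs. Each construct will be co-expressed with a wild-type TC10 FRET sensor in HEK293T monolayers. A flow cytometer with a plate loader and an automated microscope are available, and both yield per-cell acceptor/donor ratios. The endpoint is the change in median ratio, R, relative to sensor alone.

GAPs will be scored by imaging attached cells. Trypsinizing for cytometry can itself drop this sensor from nearly maximal activity to baseline, concealing further inactivation. GEFs will be scored by cytometry after deliberate trypsinization, which leaves room for increases.

Because evidence for this drop is narrow, each preparation will be checked against identically handled mutant sensors. For sensor alone, (R − R_inactive)/(R_active − R_inactive) should approach one for GAPs and zero for GEFs. Negative GAP results will be classed as uninformative if this value is near zero or a known GAP fails.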